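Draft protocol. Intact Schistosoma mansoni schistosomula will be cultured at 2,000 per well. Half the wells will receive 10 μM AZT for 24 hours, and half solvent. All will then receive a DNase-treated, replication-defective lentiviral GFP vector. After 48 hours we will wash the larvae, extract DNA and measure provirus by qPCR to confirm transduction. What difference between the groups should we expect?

Comments. Plasmid carryover is the usual worry, but the DNase step already addresses it.

My concern is that the proof rests on a drug acting inside a whole animal. An inhibitor that never reaches its target in active form leaves a genuine signal standing, just as it would an artifact.

In intact schistosomula, expect the AZT wells to roughly match the solvent wells, or exceed them, even when the vector integrates. You could therefore reject a successful transduction. The evidence comes from one laboratory, and the cause is untested. The worms may exclude or export the drug. Failure to activate AZT cannot be the whole story, since nevirapine needs no activation and also leaves the signal undiminished.

Please base the confirmation on these steps instead:

1. Add wells given a matched dose of vector heated at 65°C for two hours.
2. Measure early and late vector cDNA at 24–48 hours. The heated group should be near background, and its provirus signal clearly below that of active vector.
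3. Sequence vector–genome junctions, requiring the vector end plus at least 30 uniquely mapped host bases at mapping quality 30.
4. Accept transduction if heating abolishes the signal and authentic junctions are present, even if AZT changes nothing.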